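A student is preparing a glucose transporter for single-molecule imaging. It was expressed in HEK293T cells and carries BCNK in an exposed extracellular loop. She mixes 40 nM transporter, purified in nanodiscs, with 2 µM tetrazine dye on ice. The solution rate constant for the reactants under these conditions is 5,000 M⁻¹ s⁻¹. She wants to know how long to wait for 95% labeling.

**1. The transporter is in purified nanodiscs when the dye arrives. Why does that matter?**

It means the reaction takes place in a well-mixed solution. On living cells, labeling can slow abruptly after the first minute or two, leaving roughly four fifths of an exposed site unlabeled after a tolerable stain. Findings on cells are mixed, so that fraction needs checking against a reference of calibrated brightness. Her tube contains no cell surface, so the standard rate law is appropriate.

**2. How long should she incubate?**

Dye is in 50-fold excess, so the labeled fraction follows f = 1 − exp(−k[dye]t). Here k[dye] equals 0.01 per second. Rearranging gives t = −ln(0.05)/0.01, or about 300 seconds. Five minutes should suffice, and ten would provide a margin.

**3. Should she multiply her molecule counts by five or add an eGFP reference?**

She needs neither. The factor of five is a rough planning figure for live cells and would greatly inflate her counts. She should remove unreacted dye, confirm the degree of labeling as for any conjugate, and begin imaging.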